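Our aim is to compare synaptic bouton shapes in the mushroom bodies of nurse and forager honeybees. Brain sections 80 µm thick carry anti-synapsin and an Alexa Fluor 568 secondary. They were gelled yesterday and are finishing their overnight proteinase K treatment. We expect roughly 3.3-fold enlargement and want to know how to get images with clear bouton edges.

Brightness follows the amount of label divided by volume. Embedding and proteolysis reduce the numerator, while swelling multiplies the denominator by 3.3³, or about 36. Immediate expansion therefore risks dim edges.

You can raise the numerator because digested sections can still bind antibodies. Clear the enzyme with PBS, repeat anti-synapsin at 1:50, wash, and repeat the secondary at 1:250, giving each two days at 4 °C. Then wash and expand. Expect a useful gain, but its size has not been quantified, so keep a once-stained sister gel for comparison.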